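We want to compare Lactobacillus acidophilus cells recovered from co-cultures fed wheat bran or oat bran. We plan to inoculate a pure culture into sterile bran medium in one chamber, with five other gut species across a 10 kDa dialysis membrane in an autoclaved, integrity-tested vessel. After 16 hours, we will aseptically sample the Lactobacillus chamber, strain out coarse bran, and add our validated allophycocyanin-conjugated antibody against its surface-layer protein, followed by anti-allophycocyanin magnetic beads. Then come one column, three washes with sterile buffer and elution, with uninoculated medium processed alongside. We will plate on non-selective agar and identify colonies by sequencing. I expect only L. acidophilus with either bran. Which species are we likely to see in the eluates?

For another species to appear on your plates, it needs a way into the sample alive, so the first candidates are the five across the membrane. A 10 kDa membrane has pores a few nanometres wide, while even slender bacteria are hundreds of nanometres across. Sugars, acids and small peptides will pass, but cells would need a tear or a failed seal, which your integrity test addresses.

The bran is the next possible source, since raw wheat and oat bran carry their own microbes, including spore formers. Your medium is sterile, however, and the vessel is autoclaved. DNA from dead bran organisms could persist and would matter if you sequenced the eluate directly, but you are sequencing colonies, and that DNA cannot form one.

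Then there is the capture itself. Fine bran will pass the strainer and may lodge in the column with bacteria attached, surviving three washes, and wheat and oat could differ in this respect. In a mixed culture, that could carry other species into the eluate however good the antibody was. In your sampled chamber, though, the only organism available to ride on those particles is L. acidophilus. The same reasoning disposes of antibody cross-reactivity. Bran could change how many cells you recover, but it cannot add a species this way.

That leaves contamination during handling, from the strainer, antibody, beads or column. You are sampling aseptically and washing with sterile buffer, and your uninoculated medium passes through the same steps, so a contaminated reagent should show up there. You already have the appropriate control.

Finally, could the neighbours leave you with nothing to recover? They can compete for diffusible nutrients and send inhibitory metabolites across, so growth may differ between brans. But their main products are fermentation acids, which L. acidophilus tolerates well, and nutrient competition over 16 hours would limit its growth rather than sterilise the chamber. Even inefficient capture should leave plenty of cells to plate.

You should therefore see only L. acidophilus in the eluates from both wheat and oat bran, possibly in different numbers, with no colonies from the uninoculated medium. Go ahead as planned.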